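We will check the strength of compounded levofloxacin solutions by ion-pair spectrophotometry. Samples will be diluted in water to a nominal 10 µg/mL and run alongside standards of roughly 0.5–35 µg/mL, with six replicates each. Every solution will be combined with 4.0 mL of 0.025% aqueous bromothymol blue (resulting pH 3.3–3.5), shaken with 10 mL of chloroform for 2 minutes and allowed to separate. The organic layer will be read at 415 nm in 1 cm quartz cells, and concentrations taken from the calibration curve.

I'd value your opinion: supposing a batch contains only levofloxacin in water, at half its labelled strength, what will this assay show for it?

The assay should report about 5 µg/mL in the diluted sample, or about 50% of labelled strength, and the batch will clearly fail.

Dilution is based on the label, so a half-strength batch gives 5 µg/mL where 10 was expected. That lies comfortably within the calibration range. At pH 3.3–3.5, levofloxacin is protonated and extracts as a yellow ion pair with bromothymol blue. Each extraction contains roughly 1.6 µmol of dye, against about 0.014 µmol of drug per millilitre of sample, so the drug limits the amount of ion pair formed.

Some free dye can also enter the chloroform, which means the raw absorbance may be more than half that of the 10 µg/mL standard. This does not bias the concentration, because the standards carry the same background and the calibration intercept accounts for it. Extraction efficiency is likewise shared, and the batch contains nothing else to interfere. Scatter among six replicates should be roughly a few percent, far smaller than the twofold shortfall.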